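Dear Mira,

When does a weak reading mean that little was there? Not when seawater bacteria pass through a cartridge prefilter. Even one rated far above their size can remove many, probably by catching them among its fibres, so the collected water understates their numbers.

Nor when stained biofilms are extracted with ethanol. Treated films can cling to more dye than controls, hiding a real increase until acetic acid frees the remainder. Both readings depend on what a preparation lets through.

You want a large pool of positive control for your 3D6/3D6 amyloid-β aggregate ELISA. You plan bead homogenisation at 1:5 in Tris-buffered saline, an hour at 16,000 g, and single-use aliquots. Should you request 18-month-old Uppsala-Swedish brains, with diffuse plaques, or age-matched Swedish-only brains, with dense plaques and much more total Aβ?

You too will keep only what escapes a cleanup, so plenty in the tissue may mean little in the tube. Your spin acts as the prefilter, and dense plaques resemble the clinging film. Choosing on total Aβ would buy you mostly pellet.

Request Uppsala-Swedish. It gives more signal at this force, probably because homogenisation disperses its loose deposits. The order reverses at 100,000 g, so always match plaque compactness to the spin, and don't label this pool "small oligomers". Pilot both forces. If much signal sediments, mix while dispensing and check that the first and last aliquots agree.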